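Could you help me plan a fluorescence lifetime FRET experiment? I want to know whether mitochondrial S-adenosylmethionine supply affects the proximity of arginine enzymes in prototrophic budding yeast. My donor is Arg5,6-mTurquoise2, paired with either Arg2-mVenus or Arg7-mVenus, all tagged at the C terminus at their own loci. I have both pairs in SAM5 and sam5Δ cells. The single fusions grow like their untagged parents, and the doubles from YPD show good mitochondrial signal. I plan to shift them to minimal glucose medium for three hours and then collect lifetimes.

Your Arg2 strain carries C-terminal tags on both Arg2 and Arg5,6, a combination that can cause arginine auxotrophy even though either tag alone is tolerated. Assume that the SAM5 version needs arginine until you show otherwise. YPD would hide this, and a three-hour shift could too.

Processing offers no assurance. Arg5,6 is cut into a kinase and a reductase, so your donor should miss the kinase that binds Arg2, yet such a pair can still fail. Genotype matters as well. Deleting SAM5 can remove that requirement while leaving cells with tagged Arg7 and Arg5,6 auxotrophic. Either of your comparisons could therefore set starving cells against growing ones.

Do the following before booking the microscope.

1. In both genotypes, assemble the untagged strain, all three singles and both doubles.
2. Wash the cells and bring them to about OD 0.5. Spot tenfold dilutions on YPD, minimal medium, and minimal medium with 1 mM arginine.
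3. Look for doubles that fail on minimal medium while their matched controls grow. Arginine rescue identifies the pathway. If only a complete amino acid mixture rescues, omit each component in turn, then check that the required ones suffice together.
4. Count doublings in liquid minimal medium as log2(final OD / starting OD). Redilute into fresh medium and check for further growth, since stores might fund one or two doublings.
5. Confirm the outcome in independent isolates, or show in a cross that the defect follows both tags.
6. Move or change a tag in any failing pair and repeat these tests. Singles can report localization meanwhile, but FRET needs a pair that works in both genotypes.

Do not solve a failure by imaging in arginine. The defect remains, and arginine represses and inhibits its own synthesis.

The evidence is limited to plate growth in one background, and disruption of the assembly is inferred. Your fluorophores and linkers may behave differently, which these tests will reveal.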